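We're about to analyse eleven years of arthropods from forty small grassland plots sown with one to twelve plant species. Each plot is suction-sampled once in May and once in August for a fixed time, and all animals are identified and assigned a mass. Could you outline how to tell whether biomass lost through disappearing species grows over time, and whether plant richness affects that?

Combine May and August, then split each plot-year's animals randomly into halves. Minus the biomass of species present only in the first half is your loss at zero years. This captures apparent disappearance without including real decline, as a fixed-total shuffle between years would.

Calculate between-year losses from those same halves. Regress sign(x)√|x| of loss on lag, interacting with plant richness, with random effects for plot and both years. Halves miss noise from clumping, so fit with and without zero, and accept the time trend and richness interaction where both fits support them.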